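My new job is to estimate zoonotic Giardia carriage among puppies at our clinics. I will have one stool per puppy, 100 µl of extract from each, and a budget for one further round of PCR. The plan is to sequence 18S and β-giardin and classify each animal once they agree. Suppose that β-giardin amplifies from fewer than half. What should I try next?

My instinct is to optimise it until everyone has two results. But that spends everything on obtaining agreement, without asking whether the two tests can overlook the same thing. If they can, I gain confidence and very little knowledge. Antibody-based maps of protein binding to DNA have this problem: a second map tends to omit the sites that the first omitted, possibly because nearby machinery blocks access each time.

For me, the omitted site would be assemblage B. Genotyping PCRs probably favour particular members of a mixture, and these two both often miss B. A rescued β-giardin sequence matching a dog-adapted 18S result would tempt me to score a co-infected puppy as negative, pulling my estimate down.

I will therefore put the extra round into coverage. Glutamate dehydrogenase goes on every positive extract, including those with clean, concordant sequences. It may amplify even less often, but it can show B where the others do not. I will include known mixtures to see whether my panel reveals both A and B.

Any reliable A or B makes a puppy positive. One showing only C or D stays undetermined unless assays able to reveal both have worked. I will report carriage as a minimum, with the number undetermined beside it.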